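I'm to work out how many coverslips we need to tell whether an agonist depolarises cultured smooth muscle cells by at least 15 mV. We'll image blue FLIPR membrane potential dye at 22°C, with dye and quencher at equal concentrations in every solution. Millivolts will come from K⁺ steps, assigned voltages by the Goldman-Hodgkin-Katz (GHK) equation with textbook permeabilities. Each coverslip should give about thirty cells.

Most people would ask about diluting the dye during additions, but every solution carries the same amount, so that's covered.

I'm less easy that one axis of the calibration is calculated from numbers nobody has tested in these cells. When part of a model is held at a wrong value, whatever remains adjustable makes up the difference, and the fit can still look excellent. Population geneticists meet this when they impose discrete generations on a continuous culture. The model follows a strongly favoured variant's spread closely, while overestimating how often it arises.

My fixed quantities are the permeabilities, and my adjustable one is the dye's sensitivity, its apparent charge z. Overstated Na⁺ and Cl⁻ terms would shrink the calculated voltage span and make the dye seem too sensitive. A true 20 mV response might read as 10, and extra coverslips would only make me surer of the wrong answer.

So I'll run a pilot before choosing a number. I'll replace Na⁺ with K⁺ in steps up to 120 mM, and regress ln(F/F0), where F0 is baseline fluorescence, on ln[K⁺] above 10 mM, allowing an intercept. The slope gives |z|. This Nernst fit can come within about 10% of voltage clamp, but needs K⁺ to dominate the potential, which isn't assured even in HEK cells.

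The benchmark is 0.7, though only a guide for muscle. A magnitude of 1 or more suggests underestimated responses. Well below 0.6, the cells may depolarise less than Nernst predicts, inflating responses twofold or more, and I'll verify the scale by perforated patch before calculating replicates.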